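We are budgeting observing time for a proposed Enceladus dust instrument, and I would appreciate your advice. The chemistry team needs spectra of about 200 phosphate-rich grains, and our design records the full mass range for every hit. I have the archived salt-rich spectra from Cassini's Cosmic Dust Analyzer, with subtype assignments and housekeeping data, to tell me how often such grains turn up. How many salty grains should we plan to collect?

Sort Cassini's spectra by trigger mode. Those triggered by Na⁺ lack that line, which seems to exclude phosphate grains from the salt-rich class while cluster peaks preserve the other subtypes. If phosphate strongly favours impact triggering, calculate its share p using only impact-triggered spectra in both counts. You need about 200/p salty grains, plus margin for p's binomial uncertainty. The pooled share could nearly triple that budget, so keep it as your pessimistic case. Few detections support this explanation, so test whether complete phosphate spectra lose their classification when cropped just beyond Na⁺.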